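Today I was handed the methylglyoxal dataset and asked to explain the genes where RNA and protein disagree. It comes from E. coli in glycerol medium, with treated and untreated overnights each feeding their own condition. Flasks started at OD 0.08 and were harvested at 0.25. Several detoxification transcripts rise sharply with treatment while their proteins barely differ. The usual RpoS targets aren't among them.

The natural first move is to search for regulatory small RNAs. But roughly a third of this biomass came from the overnights, so I need their contents first. Untreated cells could have accumulated aldehydes and stocked more detoxification protein than treated cells that finished off their dose. My controls would retain that protein after losing the mRNA. Separate overnights and absent RpoS targets can't reassure me.

This is only a suspicion, so I'll measure those proteins in each inoculum and request a repeat from long-exponential precultures. If the gap closes, I won't need a regulator to explain it.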